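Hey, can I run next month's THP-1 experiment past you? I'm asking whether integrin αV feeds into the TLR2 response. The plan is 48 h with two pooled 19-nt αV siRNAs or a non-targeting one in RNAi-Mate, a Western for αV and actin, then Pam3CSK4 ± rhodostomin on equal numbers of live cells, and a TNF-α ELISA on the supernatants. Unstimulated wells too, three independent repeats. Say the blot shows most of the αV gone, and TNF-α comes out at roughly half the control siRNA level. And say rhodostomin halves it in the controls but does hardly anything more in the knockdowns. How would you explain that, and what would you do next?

The telling detail is that rhodostomin does almost nothing once αV is gone. It is an RGD disintegrin that can also bind other integrins, including α5β1, so its effect alone wouldn't identify the target. Likewise, an siRNA pool alone could lower TNF-α through an off-target effect. But if the two acted independently, you'd expect the drug to halve the response again, leaving about a quarter of control. Staying at a half is what you'd expect if both remove the same contribution.

Could the knockdowns simply have hit a floor? That would require the remaining signal to be close to background, and half of a normal Pam3CSK4 response should be comfortably above it, as your unstimulated wells will show. Equal live cell numbers and the non-targeting siRNA also cover the obvious effects of cell loss and transfection.

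So I'd take the straightforward reading. An αV integrin supports roughly half of the TLR2-driven TNF-α output under these conditions, and rhodostomin inhibits mainly through that contribution. The remainder is probably largely αV-independent, although residual protein could supply some. This doesn't yet tell you whether αV associates with TLR2 or amplifies the response through adhesion signalling.

Next I'd identify the β partner, since losing αV removes both αVβ3 and αVβ5. Use blocking antibodies with isotype controls, or separate β3 and β5 knockdowns, and ask which reproduces the drop and abolishes the drug's effect. Restoring the response with siRNA-resistant αV would firm up the assignment for publication.

Then locate the step. Measure surface TLR2, follow IκBα loss and p38, ERK and FAK phosphorylation over roughly 15–60 minutes, and measure TNF mRNA at one to two hours. Weaker early signalling with unchanged TLR2 would put αV near the receptor, making co-immunoprecipitation worthwhile. Normal signalling and mRNA would point you towards translation or release of TNF-α.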